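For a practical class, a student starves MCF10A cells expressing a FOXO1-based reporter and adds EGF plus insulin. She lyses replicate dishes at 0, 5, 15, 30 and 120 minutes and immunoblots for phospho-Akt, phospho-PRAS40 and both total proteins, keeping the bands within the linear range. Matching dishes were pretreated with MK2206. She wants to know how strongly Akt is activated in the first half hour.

**1. Most people would compare the early samples directly with time zero. Is that appropriate?**

Yes, it is. Early measurements mislead when Akt activity is inferred from a FOXO1-based reporter leaving the nucleus. In these cells, that movement includes an Akt-independent component for about an hour after EGF plus insulin, so it needs a later, inhibitor-validated window. Her cells contain the reporter, but her measurements are of Akt and PRAS40 phosphorylation. Reporter location never enters the calculation.

**2. How should she quantify the response?**

She should subtract background, divide each phosphoprotein signal by its corresponding total, and divide that ratio by the uninhibited time-zero ratio. She can then report the fold changes at 5, 15 and 30 minutes with their variation across replicates. Discarding the first hour would remove the samples that answer her question.

**3. What should she expect with MK2206?**

An effective pretreatment should suppress both phosphorylation responses from the earliest sample onward. A large early increase would be a reason to check the dose, pretreatment time and antibody specificity.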